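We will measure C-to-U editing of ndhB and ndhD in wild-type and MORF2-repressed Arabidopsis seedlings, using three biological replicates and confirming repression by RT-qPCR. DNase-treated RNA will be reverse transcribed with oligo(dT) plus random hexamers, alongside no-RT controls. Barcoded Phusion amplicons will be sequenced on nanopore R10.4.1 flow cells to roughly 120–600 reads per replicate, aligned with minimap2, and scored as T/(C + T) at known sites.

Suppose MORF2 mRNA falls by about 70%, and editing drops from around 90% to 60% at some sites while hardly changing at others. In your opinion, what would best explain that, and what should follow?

The first consideration is whether the measurement could produce a 30-point fall by itself. At 120 reads, the sampling error on a value near 60% is roughly 4.5 percentage points, and at 600 reads it is about 2. R10.4.1 miscalls are typically a few percent or less, and each site has much the same sequence context in both groups. Neither is large enough to explain a drop that recurs across three biological replicates.

Residual plastid DNA would read as unedited, but it would dilute editing proportionally at every site on an amplicon. Unchanged, highly edited sites on the same reads would argue against that, and the DNase treatment and no-RT controls address it directly.

An uneven response makes biological sense. MORF2 works with different PPR proteins that recognize individual sites, and those complexes need not require the same amount of it. With about 30% of the mRNA remaining, some protein will probably persist, and related factors such as MORF9 may help sustain certain sites. An unchanged site therefore need not be independent of MORF2.

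The best explanation is that partial MORF2 depletion reduces editing in a site-specific way, with the affected sites being those most sensitive to its supply. Report each site with its variation between replicates, then measure MORF2 protein and test whether editing tracks graded repression and recovers when expression is restored.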